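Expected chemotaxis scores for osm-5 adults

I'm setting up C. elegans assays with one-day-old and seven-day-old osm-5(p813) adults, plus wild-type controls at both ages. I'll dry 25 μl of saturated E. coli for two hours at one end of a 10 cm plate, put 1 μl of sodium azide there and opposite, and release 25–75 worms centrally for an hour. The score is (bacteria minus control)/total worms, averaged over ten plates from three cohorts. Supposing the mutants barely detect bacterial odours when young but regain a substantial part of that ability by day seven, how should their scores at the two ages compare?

A worm released at the centre has roughly 4 cm to travel to either spot. Odour has been spreading from the bacteria during drying, and a worm that detects it will turn less often when heading up the gradient. One that barely detects it will wander, and may be caught by azide at either end. Because the azide holds arrivals in place, your score mainly reflects finding the bacteria, with little contribution from later decisions to stay or leave.

The main concern is that a seven-day-old worm crawls more slowly, so age could change the score without changing sensation. Even at a rough 3 mm per minute, however, it covers 18 cm in an hour, several times the direct distance. Some old worms will fail to arrive and will dilute the score by remaining in the denominator, but erasing a substantial sensory recovery would require most of them to be barely mobile. That is unlikely at day seven, and your old wild-type animals will give an indication of the penalty.

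Nor should speed alone create a convincing improvement. With azide at both ends, a worm that cannot sense the gradient is about equally likely to be trapped at either, so moving faster or slower changes the number of arrivals while leaving their expected difference near zero.

On your supposition, the mutants should score higher on day seven than on day one. Expect young mutants to be near zero or weakly positive, and older mutants to be clearly positive, though probably below young wild type. Wild-type scores should be high on day one and similar or somewhat lower on day seven. Slower movement is likely to make the mutants' improvement a modest underestimate of their sensory recovery.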